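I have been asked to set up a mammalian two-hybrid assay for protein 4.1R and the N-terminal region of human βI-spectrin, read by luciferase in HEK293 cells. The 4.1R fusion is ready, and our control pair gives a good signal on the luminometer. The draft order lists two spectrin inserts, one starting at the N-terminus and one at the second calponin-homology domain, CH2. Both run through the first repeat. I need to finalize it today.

I will add an insert that starts inside CH2, just after its first helix, and runs through the first repeat. That helix can suppress binding even with CH1 gone. Both drafted inserts retain it, so both could read near background despite a real interaction. Using luciferase changes nothing, because the inhibition lies within spectrin itself.

I will locate the helix on a structure and keep the intact-CH2 insert as my matched comparison. I also need expression blots and a nonbinding partner control, since a cut fold can be sticky.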